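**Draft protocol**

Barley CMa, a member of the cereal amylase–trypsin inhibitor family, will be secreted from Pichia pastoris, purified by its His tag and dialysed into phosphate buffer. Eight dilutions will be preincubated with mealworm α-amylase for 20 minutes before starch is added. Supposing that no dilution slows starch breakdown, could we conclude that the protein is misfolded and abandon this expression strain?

**Comments**

The draft judges an isolated, foreign-made subunit by an activity known from grain preparations. Moving a protein to a new host can change its partners and modifications as well as its fold. Any of these might remove an activity, so a negative assay cannot say which is responsible.

Here CMa, which belongs to a mixed tetramer in barley, will be tested alone and with a tag. A flat curve could lead you to discard a strain that makes well-folded protein.

For barley this is a suspicion, drawn from wheat. Recombinant wheat 0.19, CM1 and CM3 from Pichia can be soluble yet inhibit neither amylase nor trypsin, and misfolding is the leading suspect there, though inactivity alone cannot prove it. Human-cell CM3 also lacks both activities but inhibits α-glucosidase. That evidence is thin and may not transfer to CMa. Amend the draft as follows.

1. Include a native barley inhibitor preparation, which should inhibit if the amylase assay works.
2. Test fresh CMa against yeast α-glucosidase at about 0.1 U/mL, pH 6.8, with substrate near or below its Km.
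3. Accept inhibition only if it rises with dose, acarbose also inhibits, and a mock purification does not.
4. Examine structure separately, for example by circular dichroism, before rejecting the strain.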